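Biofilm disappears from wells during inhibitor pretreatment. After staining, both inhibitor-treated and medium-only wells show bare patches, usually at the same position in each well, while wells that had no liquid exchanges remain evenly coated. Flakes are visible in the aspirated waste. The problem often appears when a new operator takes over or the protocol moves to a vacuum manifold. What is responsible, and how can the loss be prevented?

The biofilm is being stripped mechanically during liquid exchange. Loss in medium-only wells clears the inhibitor as the main cause, and the repeated position marks where a tip touches, suction pulls or incoming liquid strikes. Aspiration is the likeliest culprit, given the link with the manifold.

These changes usually solve it, most important first:

- Replace the vacuum with a multichannel pipette, drawing at roughly 20 to 50 µL per second for a 96-well plate. Tilt the plate and keep the tips against the wall, 1 to 2 mm above the base.
- Leave 30 to 50 µL behind, because a meniscus passing over the film can peel it off. Allow for that volume when calculating the inhibitor concentration.
- Dispense prewarmed liquid slowly down the wall, working a few columns at a time so that nothing dries.
- Remove unnecessary exchanges. For example, adding 20 µL of tenfold inhibitor stock to 180 µL avoids one altogether, provided spent medium and planktonic cells are acceptable during pretreatment.
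- If the manifold is essential, use the lowest workable vacuum and fit a spacer to fix the pin height.

To identify the damaging step, take a spare plate and aspirate at the left of each well while dispensing at the right. The side that goes bare gives the answer. Include columns handled by the gentler method and some left untouched, and inspect them under an inverted microscope before staining, since the staining washes can also remove material.

If even gentle handling lifts the film, try tissue-culture-treated plates or a coating suited to the organism. Peg lids are a good fallback because they move between solutions without aspiration, although baseline biomass will need re-establishing.

Write the tip height, speed and residual volume into the protocol, and have new operators run a practice plate. Give controls exactly the same exchanges as treated wells, and repeat the affected experiments, since handling losses can pass for inhibitor activity.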